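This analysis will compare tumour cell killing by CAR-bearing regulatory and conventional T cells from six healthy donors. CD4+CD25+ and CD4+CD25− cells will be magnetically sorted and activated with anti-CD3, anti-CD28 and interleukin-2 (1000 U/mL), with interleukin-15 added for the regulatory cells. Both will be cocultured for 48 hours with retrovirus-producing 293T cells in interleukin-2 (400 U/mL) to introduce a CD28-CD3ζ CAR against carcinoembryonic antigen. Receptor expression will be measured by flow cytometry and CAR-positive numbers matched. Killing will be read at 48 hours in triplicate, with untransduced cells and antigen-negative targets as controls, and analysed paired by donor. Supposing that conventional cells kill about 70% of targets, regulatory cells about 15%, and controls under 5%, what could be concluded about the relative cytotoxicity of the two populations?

Let's follow the cells through and ask what else each step does. The CD25 beads enrich regulatory cells but also collect some activated conventional cells, which anti-CD3, anti-CD28 and abundant interleukin-2 can expand. Those contaminants could supply some or all of the 15% killing, but removing them would widen our gap.

Interleukin-15 goes only to the regulatory cells, yet it favours survival and cytotoxic machinery, so it is unlikely to explain weaker killing. Both populations encounter the same 293T cells, spent medium, virus, staining and plastic. We match CAR-positive numbers, and the low control killing argues against appreciable toxicity from anything carried over.

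Could transduction and CAR signalling strip the regulatory cells of their identity? Retroviral integration does not ordinarily erase that programme, and CD28 signalling with interleukin-2 generally supports it. To invalidate our comparison, the engineering would have to make naturally strong killers weak in just this subset. Drift towards an effector state should instead make the populations more alike, and 15% against 70% shows that they remain very different. FOXP3 staining and a suppression assay would be needed if we also wanted to claim retained suppression.

We can conclude that, with this CAR and at the tested ratio and time, the regulatory preparation is much less cytotoxic than the conventional one, and that killing depends on both receptor and antigen. We should report 15% versus 70%, without treating that as a per-cell potency ratio or as proof that true regulatory cells perform the residual killing.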